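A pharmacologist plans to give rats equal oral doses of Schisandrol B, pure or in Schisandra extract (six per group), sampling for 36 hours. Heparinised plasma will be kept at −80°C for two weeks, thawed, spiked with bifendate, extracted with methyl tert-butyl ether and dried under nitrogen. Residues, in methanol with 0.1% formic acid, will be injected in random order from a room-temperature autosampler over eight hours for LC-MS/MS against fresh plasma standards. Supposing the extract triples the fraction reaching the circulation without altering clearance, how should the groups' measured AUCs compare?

We start with AUC equalling dose times bioavailable fraction divided by clearance. With dose and clearance fixed, tripling the fraction triples the true AUC.

Could Schisandrol B decay before we measure it? It is a lignan with methoxy groups, a methylenedioxy ring and a tertiary alcohol, and has no ester for plasma enzymes to cleave or free catechol to oxidize. Two weeks at −80°C, drying under nitrogen and eight hours in weakly acidic methanol are mild conditions for it. Any proportional loss shared by both groups also cancels, so even a 20% loss gives 2.4 against 0.8, still threefold. To pull the ratio down to two, the extract samples would have to lose a third relative to the others. Identical handling and random injection order make that implausible.

We might also miss some AUC if the extract delays absorption, but a substantial share would have to fall beyond 36 hours. That is unlikely for a readily metabolized lignan in rats with unchanged clearance.

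We should therefore expect the extract group's measured AUC to be about three times that of the pure-compound group. Peak height and timing may shift differently, because they also depend on absorption rate.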